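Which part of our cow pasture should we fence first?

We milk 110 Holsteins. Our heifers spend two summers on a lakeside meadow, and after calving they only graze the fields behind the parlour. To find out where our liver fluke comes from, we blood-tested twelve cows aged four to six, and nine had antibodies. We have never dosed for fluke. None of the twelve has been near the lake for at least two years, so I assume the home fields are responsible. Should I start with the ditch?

Best answer: Hold off on fencing. Without treatment, flukes acquired by the lake could explain all nine positives, because a few survivors can apparently sustain antibodies for years in many cows.

Get numerical antibody results for heifers, young cows and old cows, plus faecal tests on the cows. Levels fading with age and scarce eggs suggest leftover infection. High levels in old cows, strong coproantigen results and several shedders suggest reinfection. These patterns are provisional, so find cows that are seronegative before turnout and retest them at housing. Suspect the home fields if they turn positive without any other exposure.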